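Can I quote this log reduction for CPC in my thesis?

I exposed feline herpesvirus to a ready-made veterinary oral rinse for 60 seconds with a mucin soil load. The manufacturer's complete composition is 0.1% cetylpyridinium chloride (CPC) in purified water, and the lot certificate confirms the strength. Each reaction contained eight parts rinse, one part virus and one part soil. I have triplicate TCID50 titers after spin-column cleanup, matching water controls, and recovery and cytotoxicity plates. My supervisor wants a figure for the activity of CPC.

Best answer: Yes, you can. A bottled product gives a misleading picture of its active when something else in the bottle interferes. Benzoate preservative, for instance, can suppress CPC, and a rinse containing it would call for testing CPC separately and adding the other ingredients back. Your complete composition is CPC and water, so you have already tested the active alone. Go ahead with the ordinary calculation.

1. Work out the concentration during exposure. Eight parts of 0.1% rinse in ten parts total gives 0.08% CPC, which is the figure that belongs beside your result.
2. Look at the recovery plates. Confirm that the columns let enough virus through for a useful measurement and that the cleanup stopped the antiseptic from acting. Otherwise, the real exposure was longer than 60 seconds.
3. Read the cytotoxicity plates. Wells damaged by leftover rinse cannot be scored for infection, so use the lowest readable dilution to set your detection limit. That limit and the recovered control titer determine the largest reduction you can measure.
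4. For each replicate, calculate log10(control titer / treated titer). Use the water control that had the same soil, timing and column treatment, so that handling losses are not counted as inactivation. If your titers are already logarithms, subtract treated from control.
5. Report the mean log reduction and its spread. Where no virus was detected, calculate from the detection limit and give the reduction as a lower bound.

In the thesis, describe this as the activity of 0.08% CPC against your virus strain at the stated temperature, soil load and contact time. Put the rinse's composition in the methods so that an examiner can see why the attribution holds. How long the effect lasts in a cat's mouth is a separate question that would need clinical testing.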